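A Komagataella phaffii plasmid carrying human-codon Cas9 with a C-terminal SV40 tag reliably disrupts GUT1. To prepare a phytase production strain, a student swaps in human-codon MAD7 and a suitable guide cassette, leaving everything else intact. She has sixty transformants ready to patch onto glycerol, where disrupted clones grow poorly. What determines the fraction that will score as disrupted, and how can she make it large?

Keeping Cas9's SV40 nuclear localization signal is customary, but can cost MAD7 tenfold or more. A disrupted colony requires expression, nuclear entry, cutting, faulty repair and survival. Multiplying these conditional probabilities shows that one weak step limits everything. The signal governs entry, so start with the host's Set7 signal at the C-terminus of human-codon MAD7. Codons influence supply and possibly survival, so the choices interact, and host optimization can abolish editing. Therefore, cross both signals with several coding sequences, recording disrupted fraction and colony yield. This also checks Set7's advantage, which rests on limited evidence.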